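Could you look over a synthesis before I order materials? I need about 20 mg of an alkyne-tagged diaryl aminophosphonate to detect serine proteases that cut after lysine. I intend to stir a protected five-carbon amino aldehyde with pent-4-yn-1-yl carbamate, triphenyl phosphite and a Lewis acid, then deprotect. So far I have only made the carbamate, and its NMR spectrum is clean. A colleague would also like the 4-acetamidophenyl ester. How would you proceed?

The usual approach is to put two Boc groups on the amine, since the mono-Boc aldehyde closes into a ring. Unfortunately, you would still get no more than about 5% from the condensation, perhaps because the catalyst removes one. Phthalimide is a poor fallback, as hydrazine can cleave your esters.

Bring the nitrogen in as an azide, which should deliver around two-thirds of theory even with your alkyne. That estimate has little precedent behind it, so start small.

Treat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Take the product into ether and wash out all inorganic azide before it encounters acid, copper or dichloromethane. Use a blast shield and never distil. Four hours with Dess-Martin periodinane then gives 5-azidopentanal.

Run your condensation for 16 hours at room temperature with catalytic copper(II) triflate in dichloromethane, adding no reductant. For your colleague's ester, switch to boron trifluoride etherate in acetonitrile.

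Finally, stir with polymer-supported triphenylphosphine in wet THF for three days, filter, and verify that the alkyne and both esters remain.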